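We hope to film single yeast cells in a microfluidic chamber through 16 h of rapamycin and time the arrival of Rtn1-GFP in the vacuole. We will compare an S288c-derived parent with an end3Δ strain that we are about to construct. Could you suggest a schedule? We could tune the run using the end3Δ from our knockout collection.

Base the schedule on your new mutant, or you may spend the night filming dying cells. Fresh end3Δ tolerates 16 h of rapamycin much worse than the collection strain does, judging from unmeasured differences with a single collection isolate. Start with dead-cell counts on two fresh clones at 3 and 16 h. Keep the long movie if they survive. If not, use End3/Pan1 degrons, flow in 250 μM IAA for 90 min, add rapamycin, and score the early step of Atg40-Atg11 colocalization at 3 h beside a vehicle chamber.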